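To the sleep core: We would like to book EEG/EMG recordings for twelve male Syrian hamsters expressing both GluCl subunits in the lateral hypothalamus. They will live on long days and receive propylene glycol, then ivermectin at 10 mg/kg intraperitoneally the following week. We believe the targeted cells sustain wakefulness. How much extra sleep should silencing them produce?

Reply: We can't offer a number, because your estimate rests on a single dose of a compound that reaches the whole animal. When a compound has a second action opposing the intended one, the recording shows only their sum. Airway physiologists meet this with S0859, a transport blocker that should lower the current across a cell layer. It briefly raises it, probably by opening chloride channels, and so hides part of the early inhibition.

Your opposing action could be arousal. Mice with no functional GluCl stay awake more, and lose both NREM and REM sleep, at 10 mg/kg. If hamsters do likewise, you could see little extra sleep, or even less sleep, and dismiss cells that really do sustain waking.

Please book a dosing pilot first. Limited mouse evidence favours 5 mg/kg, which silences without detectably altering control sleep, whereas 2.5 changes no sleep even with the full channel. Hamsters may differ. Prepare some with identical surgery but only the β subunit, record 24 hours of baseline, and follow each dose for at least 48 hours, beginning at 5 mg/kg. Reject doses that shift any sleep state, and verify silencing by second-day c-Fos in two-subunit animals. Then run both groups, subtracting the controls' ivermectin-minus-vehicle change from that of your experimental hamsters.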